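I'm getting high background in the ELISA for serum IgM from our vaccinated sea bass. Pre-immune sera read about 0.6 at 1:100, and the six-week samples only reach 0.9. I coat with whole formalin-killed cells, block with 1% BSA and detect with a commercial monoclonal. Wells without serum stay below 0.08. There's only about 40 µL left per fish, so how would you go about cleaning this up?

Your blanks are clean, so the likeliest cause is natural or sticky IgM binding the cells or plastic. Optimise on pre-immune and six-week pools, taking 3 µL per fish.

1. Compare coated and uncoated wells. Signal without cells means poor blocking, so try 5% skimmed milk, with 1% milk and 0.05% Tween 20 as diluent, and five washes.
2. Titrate from 1:100 to 1:3,200 against your current coat and a quarter of it, choosing the best immune to pre-immune ratio.
3. If cell binding persists, pre-absorb with an unrelated bacterium or coat with extracted antigen.

Duplicates at 1:200 then need just 1 µL per fish. Include a known positive if available: if it separates well and yours don't, the vaccine response may simply be weak.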